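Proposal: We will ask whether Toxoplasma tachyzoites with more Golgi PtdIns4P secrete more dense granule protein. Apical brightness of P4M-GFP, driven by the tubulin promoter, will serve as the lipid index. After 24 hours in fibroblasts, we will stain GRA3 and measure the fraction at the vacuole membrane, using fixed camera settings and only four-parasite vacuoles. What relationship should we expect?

Review: Many would worry that fuller vacuoles accumulate more secreted protein, but restricting the analysis to four parasites removes that difference.

My concern is that the indicator occupies the very molecule whose job is being studied. In living cells, more indicator can mean more interference, so the brightest specimens may be the least natural. A sensor for a bacterial signalling molecule illustrates the danger. Inside squid, it disrupts aggregation in the strain with most of that molecule, possibly because that strain expresses it most heavily.

Your brightness axis is partly a dose of P4M, and secretion is the behaviour exposed to that dose. Expect bright vacuoles to secrete less, with GRA3 delivery falling to roughly half of normal. You could wrongly conclude that Golgi PtdIns4P restrains secretion.

In fact, the bright spot is usually a probe-induced collection of undersized vesicles holding granule cargo. P4M binds very tightly and probably deprives maturing granules of the lipid, although the parasites grow and exit normally. Drop spot brightness as a lipid index. Compare GRA3 distribution and secretion among P4M, non-binding P4M K568A and probe-free parasites, scoring at least 50 vacuoles each in three replicates. Then locate native pools with the weaker binder GOLPH3, accepting only expression levels at which cargo staining matches the probe-free cells.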